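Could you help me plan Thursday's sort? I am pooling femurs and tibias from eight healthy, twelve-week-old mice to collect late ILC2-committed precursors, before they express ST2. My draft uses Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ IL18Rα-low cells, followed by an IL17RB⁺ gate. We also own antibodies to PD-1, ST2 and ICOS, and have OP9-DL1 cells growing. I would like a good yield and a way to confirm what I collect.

The most important change is to remove the α4β7 gate. This integrin is bright on uncommitted ILC progenitors (ILCPs), but drops with the arrival of IL17RB and is low on your target. You also need to reverse the IL18Rα gate. Committed precursors retain that receptor and lose it only after becoming ST2⁺. Either gate in your draft would send wanted cells to waste.

1. Prepare fluorescence-minus-one controls alongside the full stain. Use ILCPs as your positive reference for PD-1 and IL18Rα, and ILC2s for ST2 and IL17RB.
2. Gate live singlets and exclude CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
3. Take CD127⁺ CD135⁻ cells across the entire α4β7 range.
4. Select ST2⁻ IL18Rα⁺ cells. Record CD25 without gating on it, because roughly one ILC2 in twenty lacks it, enough to contaminate a rare fraction.
5. Display PD-1 against IL17RB and sort the PD-1⁻ IL17RB⁺ quadrant. The double-positive cells are early committed precursors, and the PD-1⁺ IL17RB⁻ cells are ILCPs.
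6. Overlay α4β7 for those three populations. Expect a high signal on ILCPs and a low one on your target. Before adding any further gate, backgate to see what it would cost.
7. Fix and stain a separate aliquot to verify that the target lacks T-bet and RORγt. Do not assign the stage by GATA3, which is already high in ILCPs and dips a little in late precursors.
8. Plate sorted cells on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. On day five, most progeny should be CD25⁺ ICOS-high ILC2s.

The proposed order of stages rests on a narrow evidence base, and bulk culture cannot show that every cell is committed. You would need clonal assays for that claim. The exact loss through an α4β7⁺ gate is also unknown, though Thursday's files will let you estimate it for your preparation.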